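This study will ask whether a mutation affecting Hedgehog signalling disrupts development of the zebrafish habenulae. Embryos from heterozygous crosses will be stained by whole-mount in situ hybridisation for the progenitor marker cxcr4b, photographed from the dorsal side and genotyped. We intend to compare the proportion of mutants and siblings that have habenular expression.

The primary outcome will be cxcr4b in the lateral habenular domains at 36 hours post-fertilisation (hpf), assessed apart from the pineal. A scorer unaware of genotype will grade each side as normal, reduced or absent.

Embryos at 28 hpf will not contribute to this outcome. Wild types of that age show no more than a few left-sided habenular cells, while two patches flanking the midline, thought to be pineal neurons, stain even in smoothened mutants. Counting those patches could conceal a defect.

Siblings will be matched for developmental stage so that delay is not recorded as loss. A batch will be accepted only if its controls show habenular labelling, and an embryo only if its eyes stain, even weakly.

The confirmatory outcome will be habenular brn3a at 48 hpf, with tectal expression as the technical control. This timetable distinguishes affected embryos clearly from controls, although its choice is not based on a direct comparison with earlier scoring. We will conclude that development is disrupted if both outcomes show reduction or absence in mutants.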